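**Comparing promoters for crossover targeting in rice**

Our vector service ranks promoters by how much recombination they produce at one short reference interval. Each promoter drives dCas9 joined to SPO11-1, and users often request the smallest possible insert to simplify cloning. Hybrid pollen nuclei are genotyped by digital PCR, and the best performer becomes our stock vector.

1. Keep the SPO11-1 introns despite their length. A cDNA fusion can fail in rice even with the strong maize ubiquitin promoter.
2. Require each construct to restore fertility in spo11-1 nulls, compared with dCas9 alone, because expression does not establish function.
3. Include mixed pollen from the two parents in every run, since false recombinants may match genuine ones in frequency.
4. Subtract that mixture's rate from both test and wild-type hybrid rates before dividing, or gains will look too small.
5. Recheck the winner in heterozygous offspring, as reports of stimulation are sparse and conflicting.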